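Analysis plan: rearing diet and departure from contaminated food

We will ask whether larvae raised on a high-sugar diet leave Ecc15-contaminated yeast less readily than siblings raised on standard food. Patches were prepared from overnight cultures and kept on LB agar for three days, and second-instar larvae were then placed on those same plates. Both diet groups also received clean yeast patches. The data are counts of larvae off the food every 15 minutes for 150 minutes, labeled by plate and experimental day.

The patches sat on LB for three days, within the two to six days over which aged patches remain repellent. Larvae can falsely appear indifferent on plain agar or agarose, where stationary-phase Ecc15 apparently stays inactive despite the yeast. These bacteria had a nutrient plate, so the counts will be analyzed as collected.

We will plot departure curves and fit a binomial mixed model to the final counts, with diet, contamination, their interaction and day as fixed effects and plate as a random effect. The interaction will estimate how diet changes avoidance.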